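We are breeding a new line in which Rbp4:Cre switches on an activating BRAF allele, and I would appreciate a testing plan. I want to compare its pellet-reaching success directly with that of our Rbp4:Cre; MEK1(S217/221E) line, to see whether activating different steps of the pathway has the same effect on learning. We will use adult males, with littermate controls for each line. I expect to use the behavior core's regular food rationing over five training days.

Replace the rationing in all four groups with a 2-4 hour fast before a single daily 5-minute session. Your MEK1 line is the reason. Its driver also recombines in the liver, its livers are enlarged, and it can sicken and die under regular restriction, although those losses are anecdotal and their cause is undetermined. Whether the BRAF line is vulnerable is unknown, but a direct comparison needs matched feeding anyway.

First, follow weight, condition and survival in both lines and their littermates, freely fed, at testing age. Specify humane endpoints, then begin healthy animals at 2 hours and refeed after each session. Look daily for maintained weight, good condition and enough attempts to score.

MEK1 mutants and controls learn within five days on this timetable. It has not been confirmed to lower mortality, so watch both lines closely.

If they stay well and reach readily, keep the timetable. If either line sickens, even with unlimited food, stop fasting it and pursue brain-restricted activation.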